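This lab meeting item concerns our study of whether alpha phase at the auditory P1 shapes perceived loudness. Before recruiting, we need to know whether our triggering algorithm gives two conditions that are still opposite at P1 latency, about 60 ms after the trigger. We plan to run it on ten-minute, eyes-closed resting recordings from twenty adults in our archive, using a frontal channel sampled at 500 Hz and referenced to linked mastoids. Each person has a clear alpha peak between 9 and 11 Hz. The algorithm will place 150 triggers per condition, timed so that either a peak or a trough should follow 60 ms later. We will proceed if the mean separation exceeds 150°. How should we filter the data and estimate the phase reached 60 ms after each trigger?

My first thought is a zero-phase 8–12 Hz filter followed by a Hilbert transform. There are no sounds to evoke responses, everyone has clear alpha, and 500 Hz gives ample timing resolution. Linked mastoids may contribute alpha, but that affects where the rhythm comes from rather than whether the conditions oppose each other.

Does it matter that the filter draws on samples either side of the target? It would if something happened at the trigger, because a response common to both conditions could spread backward and pull their phases together. These people heard nothing, and marking their recordings afterwards cannot change the EEG. The surrounding cycles belong to the very rhythm whose phase I want. Some were seen by the algorithm, but the estimate also uses the later ones, so drift from the prediction can register as error.

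I would therefore keep the ordinary approach. Band-pass all ten minutes at 8–12 Hz, forward and backward, apply the Hilbert transform, and read the angle 60 ms after each trigger, which is 30 samples at 500 Hz. Find the angular distance between the two circular means for each person, and proceed if it averages more than 150° across the twenty adults.

My precautions would be to exclude triggers near the recording edges and to show the spread of phases around each target. I trust this measurement for resting alpha. A pass seems likely, since the algorithm predicts less than one cycle ahead.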